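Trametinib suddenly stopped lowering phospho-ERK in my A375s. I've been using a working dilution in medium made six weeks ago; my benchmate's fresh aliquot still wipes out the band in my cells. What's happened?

Your working dilution has almost certainly lost its potency. Your benchmate's aliquot works on the same cells, which shows that they are still sensitive and that your blot is fine.

Trametinib is poorly soluble in water, so over six weeks in medium it can precipitate, stick to the tube or degrade, especially with repeated warming. The fix is the same in each case, so discard that dilution and make a new one.

- Keep the stock at 1 to 10 mM in dry DMSO, in small aliquots at -20 °C or, for longer storage, -80 °C. Check for crystals after thawing, and warm and vortex if needed, because it dissolves slowly even in DMSO.
- Make single-use 1000-fold stocks in DMSO, such as 10 µM for a final 10 nM. These give you the convenience of a ready-made dilution.
- Dilute into warm medium on the day, mix immediately and use 0.1% DMSO as the vehicle control.

The one thing still untested is your own DMSO stock. On your next blot, compare vehicle with fresh dilutions of your stock and your benchmate's, at 10 and 100 nM for one to two hours. If both suppress phospho-ERK equally, carry on. If yours is weaker, replace the stock too.

Repeat any recent experiments that relied on the old dilution, particularly dose-response or viability assays, since the effective dose may have been falling well before the band came back.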